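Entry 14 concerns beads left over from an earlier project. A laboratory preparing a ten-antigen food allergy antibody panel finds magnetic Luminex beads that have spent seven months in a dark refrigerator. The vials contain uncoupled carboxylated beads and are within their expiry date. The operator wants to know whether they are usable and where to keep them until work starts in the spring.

Keep them refrigerated and dark, as the manufacturer directs. Signal drift over weeks at 4°C is a concern once antigen is attached, especially biotinylated antigen on avidin, and it is the reason for freezing coupled beads in single-use portions at −80°C. These vials carry no protein, so that cause is absent and the labeled shelf life applies. There is no reason to freeze or replace them. When work starts, confirm that they are still in date, then resuspend, count and couple them normally.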